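See a weak metabolite signal, and you might conclude that the serum contained little of it. But the analyst first precipitated the proteins with solvent and discarded them, probably along with metabolites bound to them. Acidifying before precipitation strengthens many signals, whereas acidifying the finished extract does not.

Now take a western blot of worms ground up without detergent. A mutant gives a faint band, yet has just as much of the protein. More of it simply went down with the membranes during the clearing spin. In both cases, we risk blaming biology for what preparation removed.

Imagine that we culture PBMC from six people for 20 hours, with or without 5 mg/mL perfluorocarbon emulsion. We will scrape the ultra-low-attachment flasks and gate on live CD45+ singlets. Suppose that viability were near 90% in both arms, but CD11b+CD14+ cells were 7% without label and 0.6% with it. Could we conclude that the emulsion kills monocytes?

Notice that we too would be measuring after throwing something away, and a treatment can change what goes out with it. Our flask corresponds to those pellets, and labeling to the mutation. Labeled monocytes appear to stick more, so living cells could be in the bin while we pronounce them dead. There is also a possibility that our analogies miss: the cells may be in the tube, with their CD14 internalized. Neither account is proven.

So we could not claim killing. An 8- to 17-fold fall can accompany this labeling despite careful scraping, special plastic and unchanged viability. Use 5–12% of the unlabeled frequency as a rough planning figure, and give monocyte recovery its own test. Compare absolute yields, stain a cold EDTA rinse of each flask, and add CD33 with HLA-DR. Monocytes in the rinse would indicate adherence, while preserved numbers with dim CD14 would indicate marker loss.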